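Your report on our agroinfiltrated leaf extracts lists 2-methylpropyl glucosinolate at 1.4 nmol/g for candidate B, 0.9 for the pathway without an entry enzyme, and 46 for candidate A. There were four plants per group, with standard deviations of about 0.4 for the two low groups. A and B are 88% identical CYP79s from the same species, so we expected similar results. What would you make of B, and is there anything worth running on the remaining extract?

B gives at most a few percent of A's yield, and whether it makes any of this product is unresolved. Its excess over the control is 0.5 nmol/g, with a 95% confidence interval of roughly minus 0.2 to 1.2. An active CYP79 can suppress the host background, though, so B's own contribution could be 0.5 to 1.4 nmol/g before sampling error. Keep the values unsubtracted. There are three main explanations for the gap from A:

1. B prefers another amino acid. This is my first guess, since a few active-site changes can shift specificity, and 88% identity leaves around 60 differences.
2. B is poorly expressed or the clone is faulty. Resequence it, then check a tagged version by western blot.
3. B is an inactive paralogue, which I'd conclude only after excluding the others.

The remaining extract is worth running. Profile all three groups by LC-MS for glucosinolates from valine, isoleucine, alanine, phenylalanine, tyrosine and tryptophan, making sure 1-methylpropyl separates from 2-methylpropyl. For intact glucosinolates, a precursor scan of m/z 97 helps catch unexpected ones. If you have crude extract, also look for oximes and their glycosides, in case the downstream enzymes can't handle B's product.

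A new product above the control would identify B's likely substrate. If none appears, reinfiltrate tagged A and B side by side, adding chain-elongation genes as a separate treatment if the source species makes elongated glucosinolates. Remeasuring 2-methylpropyl alone is unlikely to change the picture. If weak leucine use matters, include the phenylalanine enzyme CYP79A2 as a second control to see whether the background holds, and test B in microsomes with leucine alone.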